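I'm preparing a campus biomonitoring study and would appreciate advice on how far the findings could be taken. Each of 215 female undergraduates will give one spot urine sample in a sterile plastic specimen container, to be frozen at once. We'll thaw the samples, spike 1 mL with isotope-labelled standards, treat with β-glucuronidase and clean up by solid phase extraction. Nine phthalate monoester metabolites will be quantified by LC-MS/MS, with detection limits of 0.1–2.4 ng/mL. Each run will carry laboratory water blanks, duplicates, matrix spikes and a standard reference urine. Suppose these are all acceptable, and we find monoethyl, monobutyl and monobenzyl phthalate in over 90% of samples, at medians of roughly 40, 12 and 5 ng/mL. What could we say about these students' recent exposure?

Phthalates are common in plastics, so the first question is whether the containers could have supplied the signal, especially as laboratory water blanks do not cover collection. What plastics release, however, is chiefly the parent diester, whereas this assay measures monoesters. Contamination would have to both leach and hydrolyse, and promptly frozen urine offers little opportunity for either. Specimen cups are also usually polypropylene or polyethylene, which need no phthalate plasticiser. An enzyme preparation with esterase activity could convert stray diester, but the usual E. coli β-glucuronidase avoids this. Producing 5–40 ng/mL of three different metabolites across most samples by this route is implausible. A container blank would document the point, but the interpretation does not hinge on it.

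The second consideration is timing. These metabolites clear with half-lives of hours, so a spot sample reflects roughly the preceding day and varies with hydration. That can shift one student's value severalfold, but it does not create detections, and the median of 215 samples is much more stable. Creatinine or specific gravity adjustment would help comparisons.

The findings would therefore show that recent exposure was widespread among these students to diethyl phthalate, dibutyl phthalate and butyl benzyl phthalate, the last of which also contributes a little monobutyl phthalate. The medians are credible and of the order commonly seen in general populations. Monoethyl phthalate would be the most abundant of the three in urine, consistent with fragranced personal care products, although excretion fractions differ and concentration ratios are not exact intake ratios. The data would support that group-level description, without establishing particular sources, any individual's long-term exposure or health effects.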